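When does a confirmation confirm nothing?

A neural network trained on added-up signals from pure dyes can score superbly on test mixtures made by the same addition, yet misjudge real ones. It probably leans on fine spectral differences that real mixtures don't preserve, a flaw that the synthetic test cannot show.

Likewise, an eye scanner can display a false hole where collagen has changed the polarization of the returning light. Neighbouring slices appear to verify the hole, being equally blind to that light. Each check inherits the defect that it ought to catch.

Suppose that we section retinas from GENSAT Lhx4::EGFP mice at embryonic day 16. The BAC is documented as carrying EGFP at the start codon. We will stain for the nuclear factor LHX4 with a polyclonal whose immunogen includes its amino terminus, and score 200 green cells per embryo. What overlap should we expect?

Ask whether the check is separate from the thing checked. If it isn't, expect a pass whatever the truth.

| Case | Claim | Check | Possible common dependence |
|---|---|---|---|
| Dyes | The network is accurate | Synthetic mixtures | Added-up signals |
| Eye | Tissue is missing | More slices | Polarization |
| Retina | Green cells make LHX4 | Antibody | The reporter protein |

The analogy only raises a suspicion, but this line is known to make EGFP fused to about 23 native amino acids, which a polyclonal can bind strongly. If ours does, expect nearly 100% overlap, with any ectopic expression hidden.

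A documented replacement can thus leave enough native protein to make co-staining circular. Check whether the stain spreads into the cytoplasm only in transgenics, sequence the junction, and try the antibody on cells expressing the fusion. If it binds, use the cone marker RXRG. Compare the RXRG-positive share of green cells with that of LHX4 cells in nontransgenic littermates, and compare the share of cones that each covers.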